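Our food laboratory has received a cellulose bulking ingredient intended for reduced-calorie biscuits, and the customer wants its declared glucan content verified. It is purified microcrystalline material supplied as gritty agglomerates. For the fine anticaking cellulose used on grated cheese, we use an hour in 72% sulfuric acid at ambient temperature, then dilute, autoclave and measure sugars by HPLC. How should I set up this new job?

Your cheese additive procedure could fail a good ingredient, because gritty agglomerates may not release all their glucose after so brief a soak, even at similar crystallinity.

Break them up in a ball mill, dry the powder and extend the ambient soak to four hours. Finish as usual, checking for sediment. As experience with this timing is sparse, include one-hour portions too. If the hour was inadequate, glucose should rise without appreciable loss of xylose or mannose. Quote glucan per dry sample weight and state the unrecovered fraction, which may still be around 6–7%.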